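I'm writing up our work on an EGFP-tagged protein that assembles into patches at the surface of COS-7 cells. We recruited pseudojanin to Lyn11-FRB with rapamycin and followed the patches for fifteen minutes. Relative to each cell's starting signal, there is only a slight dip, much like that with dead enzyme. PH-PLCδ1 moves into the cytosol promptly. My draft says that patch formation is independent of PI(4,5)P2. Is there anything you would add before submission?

Hold that sentence until you have seen the protein in cells lacking Lyn11-FRB. The anchor alone can reduce membrane localization, and whatever survives may be unusually hard to release. Your dead enzyme shares that handicap, while scaling to the starting signal hides it. PH-PLCδ1 can respond perfectly throughout.

Start with the comparison that matters most. Prepare dishes with protein only, protein plus anchor, and the entire recruitment system, and add a free EGFP dish. Equalize DNA with empty vector, image at the same time after transfection, and choose cells of similar expression. Add no rapamycin. Leave out PH-PLCδ1, since it can displace your protein too.

Measure mean membrane (M) and cytosolic (C) fluorescence, and plot L = 100 × M/(M + C) as it stands. Look at whether the patches change when the anchor is present.

Next, calculate 100 × L(EGFP)/L(baseline). This is where your normalized curve would end if every molecule left. With a baseline near EGFP, a slight dip is all you could get.

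Should the anchor depress L, reduce its dose or try another tether. Neither fix is assured, so verify both restored localization and rapamycin-triggered reporter release. Should L be unaffected and comfortably above EGFP, your experiment stands as a test of whether existing patches persist for minutes.

Finally, express the protein with constitutively active 5-phosphatase IV for around 14 hours, without anchor. Compare it with inactive enzyme and protein alone. In parallel dishes, confirm that PH-PLCδ1 is cytosolic and a phosphatidylserine reporter is still membrane-bound. Loss unique to active enzyme supports a lipid requirement, through recruitment, assembly or an indirect consequence of prolonged depletion. Direct binding needs PI(4,5)P2 vesicles, tested with and without phosphatidylserine.

How often the anchor interferes is unknown. Even finding interference would not prove that it caused your weak response, because oligomerization or membrane insertion could also hold patches in place.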